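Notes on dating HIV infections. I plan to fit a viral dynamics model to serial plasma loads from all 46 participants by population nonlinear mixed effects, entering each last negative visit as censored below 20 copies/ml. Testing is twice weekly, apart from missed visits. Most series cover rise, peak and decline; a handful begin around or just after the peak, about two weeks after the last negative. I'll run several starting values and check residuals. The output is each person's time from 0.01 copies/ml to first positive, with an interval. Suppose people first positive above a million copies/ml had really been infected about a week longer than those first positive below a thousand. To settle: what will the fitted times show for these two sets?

I'll start with the clock. Early HIV grows at roughly one natural log per day, or tenfold every 2.3 days. From 0.01 copies/ml, reaching a thousand takes about 11 or 12 days, and reaching a million takes about 18. That thousandfold gap is worth about a week, matching the supposed difference. Twice-weekly sampling gives roughly a thirtyfold rise between visits, so most series should have two or three points defining the slope.

My main concern is the handful first seen near or after the peak. Growth has flattened there, so load alone is a poor clock, and they will fall mostly in the high group. Could extrapolation misplace them by enough to erase a week? The population fit borrows the growth rate from the many observed rises, while their own declines help locate their peaks. Their negatives also constrain them. Going from 0.01 to 20 copies/ml takes roughly eight days, so a negative two weeks earlier caps their time at about 22 days, while reaching a million needs about 18. Individual growth rates loosen those bounds, but I'd expect errors of a few days in a few people, which is too little to remove the contrast.

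I also wonder about shrinkage towards the population mean. It would matter if individual series said little about timing, but here the first loads are measured and differ by three logs, against assay noise of roughly 0.2 log, or half a day. Any compression should be modest.

I therefore expect the fitted times to be about a week longer for those first positive above a million: roughly 18 to 21 days, against 9 to 12 for those below a thousand. The late starters should have wider intervals. The absolute times depend on extrapolating to the conventional 0.01 copies/ml origin, but that choice largely cancels in the difference.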